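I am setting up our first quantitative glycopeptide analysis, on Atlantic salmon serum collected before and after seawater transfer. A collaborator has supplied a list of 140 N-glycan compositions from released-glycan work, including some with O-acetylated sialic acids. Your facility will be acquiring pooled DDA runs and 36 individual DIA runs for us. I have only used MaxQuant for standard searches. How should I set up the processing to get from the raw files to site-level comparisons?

I would use FragPipe to build a glycopeptide library from the DDA runs and quantify the DIA runs with its bundled DIA-NN. However, version 22.0's default workflow exports only glycans with identifiers in the UniMod modification database, which your acetylated forms may lack. Other versions may differ.

1. Download the Salmo salar proteome and add decoys and contaminants. Salmon has many near-identical paralogues, so report shared sites as protein groups.

2. Load the glyco-N-DIA workflow in a current release and label each file DDA or DIA. Start with trypsin, two missed cleavages, 20 ppm tolerances, fixed carbamidomethylation, variable methionine oxidation, and 1% peptide and glycan FDR.

3. Import the 140 compositions without any label or derivatization masses, defining O-acetylation (42.0106 Da) as part of the glycan. Add plausible acetylated variants, because glycan release can strip them.

4. Test the pools and two DIA files first, comparing unique peptide-glycan pairs per composition in psm.tsv, library.tsv and the final report. Ions at m/z 334.11 and 316.10 support acetylated NeuAc. If forms drop out, try quantifying them in Skyline as custom modifications and check again. If any remain missing, state that your site totals cover a subset.

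5. Process all 36 together, sum precursors by site and composition, and keep glycoforms seen in about 70% of either group.

6. Express each glycoform as a share of its site total, and compare log ratios in limma with FDR correction, accounting for tank and any repeated sampling of fish.

Please send us the glycan list before acquisition so we can cover the largest forms.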